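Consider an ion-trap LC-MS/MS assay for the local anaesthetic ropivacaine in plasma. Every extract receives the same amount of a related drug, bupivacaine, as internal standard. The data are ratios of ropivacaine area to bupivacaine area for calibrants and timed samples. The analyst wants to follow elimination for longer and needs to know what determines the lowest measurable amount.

The first instinct is to improve ionisation. But suppose a spike S contributes background equivalent to fS of the analyte it resembles. For analyte amount A and relative response k, the ratio is R = k(A + fS)/S = kA/S + kf. Dilution shrinks only the first term, so background dominates below A = fS, however efficient ionisation becomes. Whether f matters must be tested. Run replicate spike-only blanks at several spike levels and see whether analyte-channel area rises. If so, reduce S or change the standard. Estimate detection as 3.3s/slope, with s the standard deviation of R in working-spike blanks.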